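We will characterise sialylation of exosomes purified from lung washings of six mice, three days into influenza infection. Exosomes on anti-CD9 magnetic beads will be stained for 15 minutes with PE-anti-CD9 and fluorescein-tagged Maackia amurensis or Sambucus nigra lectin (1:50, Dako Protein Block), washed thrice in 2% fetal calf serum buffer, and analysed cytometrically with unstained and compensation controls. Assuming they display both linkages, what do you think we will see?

You should see PE-positive beads whose fluorescein signal is shifted above the unstained control with each lectin, across the preparations from all six mice. Maackia amurensis lectin reports α2,3-linked sialic acid, Sambucus nigra lectin reports α2,6-linked sialic acid, and PE confirms capture of CD9-bearing material.

Each bead carries many exosomes, so expect the population to shift broadly as a whole, with lectin signal tending to rise with CD9 signal. The two shifts need not be equal, and their ratio will partly reflect the lectins' different affinities and labelling.

Could the lectins simply stick to the beads or vesicles? Some background is likely, including a little binding to glycans on the capture antibody, and an unstained control does not measure it. To change the expected picture, though, it would have to swamp binding to vesicle surfaces rich in glycoproteins. A short incubation in protein block followed by three washes works against weak, nonspecific adsorption, while multivalent binding to clustered sialic acids is much more persistent. Any remaining background would also add fluorescence, so it would slightly inflate a true positive without removing it. Lectin-stained empty beads or a sialidase-treated aliquot would measure that contribution if you want to quantify the specific signal.

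Given that both linkages are present, the expected result is CD9 and lectin double-positive beads in both stains.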